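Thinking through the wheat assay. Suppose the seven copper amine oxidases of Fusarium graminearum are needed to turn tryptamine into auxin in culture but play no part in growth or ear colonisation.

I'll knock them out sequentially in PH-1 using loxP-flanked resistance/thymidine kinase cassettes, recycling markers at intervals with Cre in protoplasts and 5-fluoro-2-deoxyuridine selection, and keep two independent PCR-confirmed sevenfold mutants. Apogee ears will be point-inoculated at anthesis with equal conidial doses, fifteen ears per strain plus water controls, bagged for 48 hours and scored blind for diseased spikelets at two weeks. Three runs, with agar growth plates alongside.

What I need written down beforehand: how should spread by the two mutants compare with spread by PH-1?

The final spikelet count depends on the strain that emerges from construction, the viability of its conidia, and its ability to enter the rachis and spread. Under the stated assumption, losing tryptamine conversion in culture affects none of these, so any difference would have to enter by another route.

Construction is the main opportunity. Repeated protoplasting and fluorodeoxyuridine selection can fix incidental mutations, and Cre can recombine loxP scars left at different loci, producing rearrangements that a simple test for gene absence would miss. To change the prediction, however, such an event must survive selection and appreciably impair infection. Most point mutations will not, large deletions are usually lethal or visibly sickly, and recombination between distant scars is much less efficient than local cassette excision. An occasional weakened line is credible, but two similarly weakened, normally growing lines are unlikely. That protection is strongest if the lineages were separate from the start, since mutants split at the last step share all earlier damage.

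At inoculation, equal conidial counts could conceal unequal germination. The shortfall would have to be large, because point inoculation followed by 48 hours of humidity normally establishes infection readily, and the later score mainly reflects spread. At scoring, Apogee is susceptible and short-eared, so complete bleaching by two weeks could hide a modest defect. That would limit what equality proves without changing the prediction, and an earlier score would cover it.

The expectation to record is that both mutants will spread like PH-1, with similar numbers of diseased spikelets at two weeks across the three runs, normal agar growth and healthy water controls. A defect in only one mutant would point to construction damage. A reproducible defect in both would challenge the assumption, with shared secondary changes to be excluded by sequencing or complementation before the oxidases are held responsible.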